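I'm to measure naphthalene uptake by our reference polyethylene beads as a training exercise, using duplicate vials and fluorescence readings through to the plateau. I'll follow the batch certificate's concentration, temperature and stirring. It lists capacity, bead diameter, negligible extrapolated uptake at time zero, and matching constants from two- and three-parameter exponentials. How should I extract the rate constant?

Starting a curve at zero would mean fixing something that could be estimated, and any error there would spill into the other parameters. Plastic often takes up an early burst as diffusion layers form, which can push the fitted constant up severalfold.

For that to happen, the burst must be appreciable. The certificate covers these beads under my conditions: the intercept is negligible, and freeing it leaves the constant alone. That is precisely when the simple equation suffices.

I'll fit q = qe[1 − exp(−kt)] by nonlinear least squares, origin included, and report k and qe with their uncertainties alongside the certified values.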